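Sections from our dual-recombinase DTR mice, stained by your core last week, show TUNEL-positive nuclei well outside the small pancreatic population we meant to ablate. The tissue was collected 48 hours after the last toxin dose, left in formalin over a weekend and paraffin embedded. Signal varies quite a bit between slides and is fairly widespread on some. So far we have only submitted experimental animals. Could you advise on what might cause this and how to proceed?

The likeliest cause is a processing or staining artefact, given the variation between slides, but we cannot exclude real cell death without controls. In order, we would consider the following.

- Excess proteinase K or TdT labelling can make healthy nuclei positive. On control pancreas, try proteinase K at 10 to 20 µg/mL for 5, 10 and 15 minutes at room temperature, and use the mildest condition that gives a clear DNase-treated positive.
- Pancreas autolyses quickly, so delayed or uneven fixation can produce positive patches. A weekend in formalin is less worrying than a slow start. Next time, remove the pancreas first, spread it in a cassette and fix for about 24 hours in 20 volumes of formalin before transferring to 70% ethanol.
- DTR may be expressed more widely than intended, through a leaky stop cassette or developmental recombination. Check human HB-EGF staining in mice that have not received toxin, since expressing cells disappear after dosing. A negative stain cannot exclude leak, as very little DTR makes a cell sensitive. Confirmed spread may require a shorter toxin course, a tighter stop cassette or an inducible driver.
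- Excess toxin or inflammation around dying cells can injure other tissue. Check the dilution and titrate to the lowest effective dose.

The quickest test uses your existing blocks. Ask us for adjacent sections from the strongest and weakest cases, stained for H&E, cleaved caspase-3 and TUNEL in one run, with no-TdT and DNase controls. Normal-looking, caspase-negative nuclei suggest artefact, particularly if the signal changes on repeat. Smudged tissue without inflammation suggests autolysis, whereas apoptotic bodies or inflamed necrosis indicate real injury. Signal without TdT is detection background.

Please also submit about three each of toxin-treated DTR-negative littermates, vehicle-treated experimental-genotype mice and toxin-treated DTR mice carrying each recombinase alone, all given any tamoxifen on the same schedule and processed identically. These test toxin effects, background and leak, respectively. If you can supply only one single-recombinase group, choose the broader driver, which leaves more cells protected by just one stop.

If TUNEL remains ambiguous, count surviving target and neighbouring cells using lineage markers. Adding a 24-hour collection would help, as some dying targets may be cleared by 48 hours.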